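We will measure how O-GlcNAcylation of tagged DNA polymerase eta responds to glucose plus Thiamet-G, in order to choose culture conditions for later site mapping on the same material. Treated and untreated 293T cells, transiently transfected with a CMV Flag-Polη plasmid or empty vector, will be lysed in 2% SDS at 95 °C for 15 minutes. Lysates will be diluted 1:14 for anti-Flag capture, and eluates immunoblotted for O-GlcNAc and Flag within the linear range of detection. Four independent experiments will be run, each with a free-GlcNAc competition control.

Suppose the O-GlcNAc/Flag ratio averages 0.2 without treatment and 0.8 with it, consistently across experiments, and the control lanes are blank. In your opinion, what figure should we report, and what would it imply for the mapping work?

The sugar is first attached inside cells that overproduce Polη, and overexpression could expose sites or produce an occupancy that the endogenous protein never has. That would matter for a claim about native regulation. Here, however, both arms use the same construct and the mapping will use that same material, so even a wholly expression-dependent modification would leave the choice of culture conditions valid.

At lysis, O-GlcNAcase could strip the sugar preferentially from the untreated sample, which lacks Thiamet-G, and inflate the difference. This would require substantial enzyme activity to survive, which is unlikely in 2% SDS at 95 °C. The glycosidic bond tolerates this heating near neutral pH. The same step solubilises chromatin-bound Polη, leaving little behind, and separates it from glycosylated partners that might otherwise contribute signal.

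Dilution leaves about 0.14% SDS, which may weaken anti-Flag capture and send some protein into the flow-through. To distort the result, that loss would have to discriminate strongly between modified and unmodified molecules. Capture depends on the tag, so both forms should be lost alike, and division by eluted Flag corrects for recovery as well as expression. On the blot, the blank empty-vector and competition lanes support a signal that depends on both tagged Polη and GlcNAc, and linear detection makes the ratios comparable.

The figure to report is a fourfold increase (0.8/0.2) in O-GlcNAc immunoreactivity per unit of Flag-Polη, with the spread across the four experiments. The values do not mean 20% and 80% occupancy, because the two antibodies have unrelated response factors. Glucose plus Thiamet-G is the better condition for mapping and should supply more modified peptide per amount of Polη, although individual sites need not each rise fourfold and absolute occupancy may still be low.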